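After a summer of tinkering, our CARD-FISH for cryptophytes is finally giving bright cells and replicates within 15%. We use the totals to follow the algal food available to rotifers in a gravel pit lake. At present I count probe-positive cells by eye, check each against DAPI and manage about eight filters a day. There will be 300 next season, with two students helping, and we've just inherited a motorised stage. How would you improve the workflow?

I'd start scoring each positive cell for a chloroplast, then use the stage to automate imaging and count from the saved images. A general cryptophyte probe also labels colourless heterotrophs, which can outnumber the algae, especially outside blooms. Rotifers may eat them too, but only pigmented cells are algal food. Their share in your lake could be small or large and can shift seasonally, so score every sample.

First confirm that a pigmented Cryptomonas culture still autofluoresces after your protocol. If so, leave the staining alone. Three hundred filters is about 38 days by eye, so a couple of weeks of setup should pay off.

You'll need a camera and ideally motorised focus and filter changing, which Micro-Manager can often control. Start at 40× with 50 to 100 positions spread across each filter, taking short z-stacks because membranes never lie flat. Image chloroplast autofluorescence and the probe before DAPI, with fixed exposures. Aim for 200 to 400 pigmented cells, giving a counting error of 5 to 7%.

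In Fiji or CellProfiler, detect probe-positive objects, filter by size and require a DAPI nucleus, then tally pigmented and colourless cells separately. Have the students review thumbnails of the detections, plus some whole fields for missed cells. Save cell dimensions too, since biovolume and size say more about rotifer food than totals do.

Before the season, compare about 20 filters with your manual counts, including sparse and detritus-rich ones and a negative control. Look for agreement within your 15% without consistent bias, and train both students on the same images.

If focus is manual, let the stage choose fields while a student focuses and captures. And if pigmented cells are all you'll ever need, or your protocol bleaches them, try autofluorescence counts on fresh glutaraldehyde-fixed samples, which could spare you most hybridisations.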